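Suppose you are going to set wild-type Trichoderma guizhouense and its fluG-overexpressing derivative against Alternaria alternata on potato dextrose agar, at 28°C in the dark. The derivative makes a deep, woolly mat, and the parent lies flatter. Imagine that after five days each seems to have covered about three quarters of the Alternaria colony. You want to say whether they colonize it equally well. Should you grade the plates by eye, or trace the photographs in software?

Trace the photographs, since software might catch a small difference that your eye misses. But neither choice can tell you that these strains colonize equally. Think about where the camera sits. From above, it records how far the mat extends and nothing about its depth. In this very pairing, the woollier strain can colonize more heavily while appearing to cover the same area. The evidence is thin, so check on your own plates.

Take three or four plates of each strain. Photograph them on day five, then cut out the entire Alternaria colony with all the Trichoderma lying on it. Extract the DNA and run absolute qPCR with validated Trichoderma-specific primers, using standards of known copy number to get copies per colony.

Remember that spores and dead cells carry DNA too. If the higher count comes with sporulation, repeat with an earlier harvest before you credit it to hyphae.

If area and copies agree, you can use area for these strains on this host at day five. If they disagree, report both, and don't call the strains equal.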